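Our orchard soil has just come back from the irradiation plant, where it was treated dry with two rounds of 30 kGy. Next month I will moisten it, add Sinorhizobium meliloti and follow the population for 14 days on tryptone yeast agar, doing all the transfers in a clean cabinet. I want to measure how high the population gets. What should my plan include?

Include replicate vessels of moistened soil that receive no bacteria, and plate them at every sampling through day 14. Two doses can still leave survivors that multiply after wetting and inflate your count, and a cabinet cannot remove them. Try a set now as well, reading the plates for at least a week. Should anything grow, autoclave all the soil moist in its vessels shortly before inoculating, and test again. Accept the plateau as Sinorhizobium once the controls show nothing at a stated detection limit and strain-specific PCR confirms each colony type.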